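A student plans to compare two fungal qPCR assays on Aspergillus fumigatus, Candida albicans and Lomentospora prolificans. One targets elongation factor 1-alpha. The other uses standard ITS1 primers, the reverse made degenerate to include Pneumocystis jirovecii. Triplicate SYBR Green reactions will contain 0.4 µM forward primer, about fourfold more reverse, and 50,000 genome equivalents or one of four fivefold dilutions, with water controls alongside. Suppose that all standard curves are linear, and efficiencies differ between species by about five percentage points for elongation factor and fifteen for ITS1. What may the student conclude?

The first thing I'd consider is whether the modified reverse primer makes the comparison unfair. Degeneracy dilutes each primer variant, and species matched by different variants can amplify differently. Here, though, the primer sits in a conserved ribosomal region, and the extra variants were added to accommodate Pneumocystis. The three test species should still have a matching primer, and the fourfold excess offsets the dilution. To create a fifteen-point spread, the change would have to leave one species short of usable primer throughout exponential amplification, which seems unlikely. Differences in ITS1 length, GC content and secondary structure are a more natural explanation.

Ribosomal copy number also differs among these fungi, so equal genome equivalents do not contain equal numbers of ITS1 targets. That shifts a standard curve's intercept, however, whereas efficiency comes from its slope. It therefore doesn't account for this result.

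SYBR Green would also report primer dimers, which the extra reverse primer could encourage. They would have to contribute appreciably at the dilute end to distort the slopes. Your lowest standard still contains 80 genome equivalents and the curves are linear, so that is unlikely, and the water controls and melt curves should reveal it.

The student may conclude that, under these conditions, the elongation factor assay amplifies these three species more uniformly than the ITS1 assay, and should introduce less efficiency-related bias when they are compared. As a rough illustration, 100% versus 85% efficiency produces a sevenfold difference over 25 cycles, while 100% versus 95% produces about twofold. The conclusion applies to these assays and species. It says nothing yet about Pneumocystis or about detection limits, where multicopy ITS1 may well have the advantage.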